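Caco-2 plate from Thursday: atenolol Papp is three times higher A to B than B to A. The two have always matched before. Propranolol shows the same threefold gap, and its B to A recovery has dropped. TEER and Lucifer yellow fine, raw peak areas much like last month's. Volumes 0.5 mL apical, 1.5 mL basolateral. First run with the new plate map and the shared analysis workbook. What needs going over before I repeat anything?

Check the volumes in the workbook first. Your compartments differ exactly threefold, and the same gap in two very different compounds, with normal peak areas and intact monolayers, points strongly to the calculation.

Most likely, B to A is using the wrong volumes. A to B needs a 0.5 mL donor and a 1.5 mL receiver, while B to A needs a 1.5 mL donor and a 0.5 mL receiver. The direction matters, though: simply copying the A to B volumes across would make B to A three times too high. Your result, with low B to A recovery, suggests that its receiver amount is being undercounted, for example by a volume correction applied twice or a missing dilution factor. That would dent propranolol recovery because much of it crosses, while barely affecting atenolol.

The other candidate is the plate map. If the direction labels are reversed and a fixed receiver volume is used, the true B to A wells, whose receivers are about three times more concentrated, appear as high A to B. Trace the well IDs from your bench record through the injection list to the workbook, including the donor and time zero samples.

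The quickest test is to calculate one well per direction by hand. Papp is the rate of rise in receiver concentration times receiver volume, divided by membrane area and starting donor concentration. Recovery is the final donor plus receiver amounts, plus anything sampled, divided by the starting amount. Then put last month's raw data through the new workbook. If the gap appears, the workbook is at fault; otherwise, look at Thursday's mapping.

If the hand values agree, recalculate without repeating, and tell the workbook's other users. Rerun only if sample identities are uncertain or the gap survives, checking the volumes actually dispensed.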